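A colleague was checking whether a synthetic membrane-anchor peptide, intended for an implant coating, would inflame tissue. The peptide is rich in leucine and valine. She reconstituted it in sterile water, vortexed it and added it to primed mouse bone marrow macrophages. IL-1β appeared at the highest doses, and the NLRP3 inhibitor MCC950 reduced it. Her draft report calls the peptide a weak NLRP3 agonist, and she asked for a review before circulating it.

The conclusion is premature. Such a hydrophobic peptide may remain as microparticles in water. Cells then receive less dissolved peptide than intended, while engulfed particles can activate NLRP3 themselves. Vortexing, warming or adding a little DMSO afterwards may not help.

She should dissolve fresh powder directly in neat DMSO at 1 mM, using a volume in µL of 1,000,000 × net peptide mg ÷ molecular weight. She should make 100× doses in DMSO, dilute each 1:50 in serum-free medium and add 50 µL to wells holding 50 µL. Controls need the same 1% DMSO, at confirmed tolerance. A three-hour pilot spanning 0.1–10 µM, reading IL-1β and LDH, will locate the rising part of the curve.

Next, she should inspect both preparations at 200× beside vehicle and retest each after one hour with 2 µM MCC950, using nigericin as a positive control. Inhibition confined to a particulate preparation suggests an artefact.

This concern comes from candidalysin in one human cell line, and laboratories disagree, so her own comparison must decide.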